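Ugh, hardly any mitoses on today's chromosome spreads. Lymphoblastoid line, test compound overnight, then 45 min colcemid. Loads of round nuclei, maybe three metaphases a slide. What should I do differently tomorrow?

Most likely the compound stopped cells reaching mitosis, so a short colcemid block caught very few. Tomorrow, use fresh colcemid at 0.1 µg/ml for two hours, with a vehicle control alongside. Up to four hours is fine for counting, though chromosomes shorten. Include a third and a tenth of your dose, plus a full-dose flask washed out four to six hours before colcemid. Recovery also allows repair, which matters if you're scoring breaks.

The next suspect is a crowded or tired culture. Break up clumps and reseed tonight at about 400,000 per ml in fresh medium.

Less likely, metaphases are bursting during the prep, leaving stray chromosomes on the slide. Keep 75 mM KCl to 10 to 15 minutes at 37°C, add a few drops of fresh fixative before spinning at 200 g, and resuspend gently.

To distinguish these, fix a little of each culture before swelling and count mitoses with DAPI. Few only after treatment means the compound, few everywhere means the culture or colcemid, and plenty means the prep.

If cells remain blocked and a DNA profile shows they're in G2, 50 nM calyculin A for 30 to 45 minutes will condense their chromosomes directly.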